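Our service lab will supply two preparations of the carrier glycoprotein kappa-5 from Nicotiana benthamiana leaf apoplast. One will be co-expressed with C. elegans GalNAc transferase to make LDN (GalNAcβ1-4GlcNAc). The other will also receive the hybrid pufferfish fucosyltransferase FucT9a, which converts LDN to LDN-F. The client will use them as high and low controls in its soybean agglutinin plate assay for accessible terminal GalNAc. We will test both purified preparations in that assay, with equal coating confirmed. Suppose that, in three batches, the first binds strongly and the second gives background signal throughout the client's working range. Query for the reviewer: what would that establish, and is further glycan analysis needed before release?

Start with what the lectin sees. Soybean agglutinin binds exposed terminal GalNAc. In LDN-F that sugar is still present, but a fucose on the neighbouring GlcNAc can hinder recognition. A loss of binding therefore fits the intended chemistry, and equal coating rules out the simple explanation that less protein reached the plate.

Next, consider how much unconverted LDN could remain. The lectin has four binding sites and holds best where ligands are crowded, so a sparse remainder might give no signal. Background therefore cannot mean 100% conversion. Yet any remainder is too small to register anywhere in the client's working range, which is what a low control requires. Likewise, the strong signal could level off before every glycan carries LDN, so it cannot give a percentage, but a high control need not supply one.

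The second preparation might also be low for another reason. Adding a transferase could reduce LDN synthesis, or apoplast hexosaminidases could trim away GalNAc. Mass spectrometry would help distinguish these from fucosylation, and that would matter if you were selling a defined LDN-F standard. Here, each route gives the property requested, which is little accessible GalNAc on the same carrier.

Finally, could the contrast be accidental? Binding to the carrier itself or to shared plant contaminants should appear in both preparations, and one poor infiltration would not explain three consistent batches. You are also testing the purified products in the very assay they will serve, so there is no gap between your test and their use.

That result would establish, with high confidence, that the preparations work reproducibly as high and low controls in the client's soybean agglutinin assay. Release them without further glycan analysis. Describe them on the certificate by production method and measured binding, without claiming a confirmed LDN-F structure or complete conversion.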